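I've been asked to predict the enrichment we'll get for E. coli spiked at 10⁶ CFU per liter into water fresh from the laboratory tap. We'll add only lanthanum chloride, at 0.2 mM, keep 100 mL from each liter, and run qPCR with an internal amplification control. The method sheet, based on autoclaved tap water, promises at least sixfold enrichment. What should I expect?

PCR inhibition is the obvious worry, but the internal control should reveal it.

What bothers me more is that the promised figure belongs to a processed version of our sample. Processing can change the conditions that a separation relies on, so a performance figure needn't survive when the processing is dropped.

We are dropping the autoclave. Capture could fall to roughly a tenth or less, and since we keep a tenth of the volume, that means no enrichment whatever. If I assumed sixfold, I would badly underestimate the starting concentration.

So my forecast is that lanthanum alone, however well it does in autoclaved water, may do nothing useful in ours. Low alkalinity is probably responsible. I won't spend time on pH, because adjustments between 7 and 9 don't restore capture.

I'll propose adding sodium bicarbonate to 20 mM (1.68 g per liter) ahead of the lanthanum. For E. coli at this density I'd then expect somewhat over half to nearly all in the floc, although the evidence is thin and some species do much worse. I'll confirm it in our water by measuring both phases, with and without bicarbonate.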